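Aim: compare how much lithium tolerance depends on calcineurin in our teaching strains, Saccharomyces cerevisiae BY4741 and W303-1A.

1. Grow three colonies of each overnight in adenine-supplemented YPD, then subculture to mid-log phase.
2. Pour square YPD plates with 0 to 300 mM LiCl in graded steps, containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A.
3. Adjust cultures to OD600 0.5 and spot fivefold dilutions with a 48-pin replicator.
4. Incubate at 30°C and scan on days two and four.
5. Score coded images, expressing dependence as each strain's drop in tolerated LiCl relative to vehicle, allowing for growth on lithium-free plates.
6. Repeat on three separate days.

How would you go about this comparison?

The comparison needs calcineurin to stay inhibited for four days, so we can begin with drug supply. FK506 at 1 µg/mL is about 1.2 µM, or roughly 50 nanomoles in a 40 mL plate. A billion cells with some tens of thousands of FKBP12 molecules each would bind only about 0.1 nanomole, so growth will not soak it up. Cyclosporin A at about 80 µM is pushing its solubility, but is a normal dose for yeast. It acts through a different binding protein, so agreement between the drugs would argue against incomplete inhibition or an unrelated effect.

Could the genotypes mislead us? W303-1A needs adenine, but the cultures are supplemented, and any reddening on ordinary YPD comes late and does not prevent scoring. It also needs tryptophan, whose uptake FK506 can impair. That is mainly a concern at considerably higher doses, and the lithium-free drug plates and cyclosporin comparison would help expose it.

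Next we can set the lithium range against likely tolerance. On glucose, laboratory strains generally struggle at roughly 100 to 300 mM, and losing calcineurin lowers that severalfold, so the series should cover the informative region. Even the top concentration adds only about 0.6 osmolar, which yeast tolerates well, making lithium toxicity the main stress. The strains may differ at the ENA pump locus and hence in baseline tolerance, but each is judged against its own vehicle plates, and such differences are part of what we want to compare.

Finally, a pin carrying roughly a microlitre deposits several thousand cells in the first spot, with dilutions reaching tens or fewer. Together with scans on days two and four, that should distinguish slow growth from failure to grow.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, because the two inhibitors, lithium-free plates and within-strain baselines cover the plausible problems.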